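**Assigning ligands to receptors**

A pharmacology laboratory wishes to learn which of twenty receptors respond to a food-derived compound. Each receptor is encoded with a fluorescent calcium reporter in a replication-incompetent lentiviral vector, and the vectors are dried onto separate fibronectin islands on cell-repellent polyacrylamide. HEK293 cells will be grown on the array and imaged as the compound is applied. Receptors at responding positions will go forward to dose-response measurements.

A position identifies a receptor only if its cells express the construct printed there. Strays from a responsive neighbour can create a false hit. Washing before seeding or after attachment looks like a safeguard, yet can increase this mixing. Undisturbed vector apparently remains largely on its island, whereas rinsing may redistribute vector and loosely attached cells.

Arrays are therefore kept on ice and seeded unrinsed on the day of printing. Cells are added gently in complete medium at about 40% confluence, rested for 30 minutes at room temperature, and transferred smoothly to 37 °C and 5% CO₂ without a medium change. Imaging follows in two to three days.

Before hits are assigned, contamination is estimated as the fraction of cells that fluoresce on vector-free islands. Pixels out of step with their island are down-weighted, and a credible hit shows cells responding together on duplicate islands.

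Because the evidence against rinsing is qualitative and narrow, rinsed and unrinsed dishes should be compared whenever the cells, buffer or substrate change.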